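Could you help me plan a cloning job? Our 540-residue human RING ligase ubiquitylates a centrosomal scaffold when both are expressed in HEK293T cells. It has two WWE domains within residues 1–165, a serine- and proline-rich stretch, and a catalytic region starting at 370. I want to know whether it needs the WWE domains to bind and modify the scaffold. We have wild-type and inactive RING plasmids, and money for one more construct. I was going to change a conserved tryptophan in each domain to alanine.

Spend the money on residues 166–540, after checking that the predicted fold really ends at 165. This removes both WWE domains and keeps the entire flexible stretch.

Replacing conserved tryptophans leaves damaged domains attached, where they may misfold or obstruct a ligase that would work without them. Starting at 370 could mislead you too, since the flexible stretch may help bind the scaffold.

1. Transfect the deletion alongside wild type, inactive RING and empty vector. The last two reveal background from endogenous ligases.
2. Adjust the DNA amounts until ligase expression is comparable.
3. Measure binding by co-immunoprecipitation.
4. Measure modification separately by pulling down tagged ubiquitin under denaturing conditions and blotting for the scaffold.

If both activities survive, the domains are dispensable for this substrate under overexpression. If either disappears, check self-ubiquitylation and try another boundary before claiming a requirement.

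The evidence that point mutants mislead this way is limited and mostly qualitative. You can check yours later beside the deletion. If only the deletion works, trust it on necessity.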